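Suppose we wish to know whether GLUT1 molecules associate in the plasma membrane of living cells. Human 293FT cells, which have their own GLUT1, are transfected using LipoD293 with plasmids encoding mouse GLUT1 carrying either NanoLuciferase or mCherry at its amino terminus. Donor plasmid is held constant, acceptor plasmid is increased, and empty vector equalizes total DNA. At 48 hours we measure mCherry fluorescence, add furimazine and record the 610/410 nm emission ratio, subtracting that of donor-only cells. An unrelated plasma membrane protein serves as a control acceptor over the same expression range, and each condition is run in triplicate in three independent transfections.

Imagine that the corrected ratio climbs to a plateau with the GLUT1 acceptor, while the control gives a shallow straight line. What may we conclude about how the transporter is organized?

I first want to know whether crowding alone could give this curve. Random encounters should produce transfer that rises roughly linearly with acceptor density, as the control does. Because mCherry is measured, the GLUT1 plateau cannot simply mean that extra plasmid stopped yielding protein. Donor spillover should also cancel, since it is a fixed fraction of the same luciferase's output even if donor expression drifts.

What else differs between the two acceptors? Equal fluorescence need not mean identical surface density or tag orientation, so the control could understate random transfer. However, those differences would mainly change the slope of its line. They would not readily explain why GLUT1 saturates over the same range.

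I also wonder whether the bulky tags could leave GLUT1 misfolded or trapped inside the cell. To overturn the reading, damaged protein would have to supply most of the signal. The amino terminus is cytoplasmic and lies outside the helical transport core, and GLUT1 generally tolerates terminal fluorescent fusions. I would also expect nonspecific aggregation to keep growing with expression rather than settle at a plateau. Nothing here suggests a defect on that scale, although imaging would be needed to say how much of the signal comes from the surface.

Finally, native human GLUT1 could compete for tagged partners, given its close similarity to the mouse protein. It is present in both arms, and would weaken the specific signal or shift its midpoint without creating one.

I would conclude that tagged GLUT1 molecules associate specifically in living cells, coming within roughly 10 nm, consistent with homo-oligomers or tight clusters, most likely including those in the plasma membrane. The curve does not distinguish dimers from tetramers or larger assemblies, give the fraction associated, or show that association is needed for transport.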